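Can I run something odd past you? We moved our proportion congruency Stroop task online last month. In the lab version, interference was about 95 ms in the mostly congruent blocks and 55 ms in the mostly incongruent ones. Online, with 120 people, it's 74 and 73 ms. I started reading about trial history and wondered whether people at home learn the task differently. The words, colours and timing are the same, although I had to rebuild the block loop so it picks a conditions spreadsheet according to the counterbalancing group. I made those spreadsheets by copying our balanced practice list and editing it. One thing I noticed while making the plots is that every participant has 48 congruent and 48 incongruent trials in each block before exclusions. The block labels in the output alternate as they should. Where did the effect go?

Your proportion manipulation almost certainly never ran. With 48 congruent and 48 incongruent trials, every block was 50% congruent, and 74 and 73 ms is just what you'd expect, midway between your lab values. The labels can alternate correctly whichever list is loaded.

Open the spreadsheets on the server and count the trial types. If they're balanced, your edits weren't saved or uploaded, or you changed the block label without changing the rows. If you set the proportions through a weights column, the online loop may be ignoring it, so write out one row per trial. At 75%, that means 72 congruent and 24 incongruent rows, and the reverse for the other list.

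If the files are right, the loop is probably still loading the practice list through a hard-coded filename or a variable that isn't updated. Set the filename before the trial loop starts, and save it on every output row. Should the counterbalancing logic stay troublesome, make a separate fixed-order version for each group.

Before recruiting again, run each group yourself through the live link in a private browser window, and count the actual word and colour pairings per block. Repeat that check after the first five participants. The existing data give you a good 50% baseline, but you'll need a new sample to test the proportion effect.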